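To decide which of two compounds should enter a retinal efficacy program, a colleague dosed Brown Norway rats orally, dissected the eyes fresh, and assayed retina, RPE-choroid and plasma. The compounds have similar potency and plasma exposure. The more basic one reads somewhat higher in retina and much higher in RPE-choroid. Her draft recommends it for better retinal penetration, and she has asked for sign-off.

This ranking could reflect melanin affinity alone. Freshly peeled retina carries pigment, multiplying its apparent concentration by 1 + f(R − 1), for contaminating mass fraction f and RPE-choroid/retina ratio R. A 1% carryover barely affects an evenly distributed compound but triples the reading when R is 200.

Before nominating either, repeat the collection with brief fixation to help the retina detach. Sample ocular fluids in situ after euthanasia, then give each trimmed eye 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin. Open and quarter the eyecup, clear the vitreous, lift the retina, and reject pigment-laden pieces. Judge cleanliness by histology, because absorbance is too insensitive. Use an extractant shown to release each compound from melanin.

Little drug should be lost, but few compounds have been checked. For each, calculate 100 × fixed/fresh concentration from fellow eyes, with retina, RPE-choroid and sclera pooled. That tests overall retention, though not shifts between layers. Then rank the compounds on the cleaner retinas.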